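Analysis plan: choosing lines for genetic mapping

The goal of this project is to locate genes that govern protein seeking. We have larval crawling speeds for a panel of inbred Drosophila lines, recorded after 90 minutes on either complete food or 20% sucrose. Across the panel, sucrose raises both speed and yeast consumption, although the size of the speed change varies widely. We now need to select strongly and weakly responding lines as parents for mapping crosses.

The obvious choice is to cross the lines with the largest and smallest speed increases, but that could map water balance. This exposure to 0.58 M sucrose makes larvae drink roughly twice as much, and water alone largely restores their crawling. The rise in yeast consumption does not validate speed as a measure of protein seeking.

Before crossing, we will retest each candidate line in three time-matched groups: fed, kept on sucrose, and given 15 minutes on plain water after sucrose. Washing will be quick and uniform to avoid unintended rehydration. We will measure speed, drinking and yeast intake in each group, judging recovery separately for each trait and line, since genotypes may differ.

Speed that reverses with water will be classed as probably thirst-related. Any remainder will be considered possibly nutritional. Parents for protein appetite will be chosen on extra yeast intake that persists after water and is absent when 20% sucrose is added to complete food.

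If retesting is impossible, we will call the speed trait "response to concentrated sucrose" and state that it cannot distinguish thirst from protein hunger.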